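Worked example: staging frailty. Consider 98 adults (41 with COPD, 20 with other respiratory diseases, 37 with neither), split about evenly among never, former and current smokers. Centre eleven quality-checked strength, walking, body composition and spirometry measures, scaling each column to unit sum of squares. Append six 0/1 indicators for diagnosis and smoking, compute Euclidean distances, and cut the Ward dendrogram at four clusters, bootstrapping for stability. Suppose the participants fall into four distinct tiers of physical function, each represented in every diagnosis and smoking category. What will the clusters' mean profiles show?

Start with how much each variable contributes to the distances. A centred column with unit sum of squares has a variance of 1/97, so the eleven measures together contribute an average of 22/97, or about 0.23, to the squared distance between two people. The indicators have not been scaled. A difference in diagnosis changes two of them and adds 2, and a difference in smoking adds another 2.

One category mismatch therefore outweighs a typical difference across all eleven measures about ninefold. Ward's method will first join people who share a diagnosis and smoking status, and then merge those blocks into four clusters. Because every tier occurs in every category, the tiers will be mixed together. The bootstrap may still look reassuring, since the same categories dominate each resample.

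To recover the tiers, cluster on the eleven measures alone and tabulate diagnosis and smoking afterwards. As specified, the mean profiles will differ sharply in diagnosis and smoking, showing only the functional differences that accompany those categories, and will not represent four stages of frailty.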